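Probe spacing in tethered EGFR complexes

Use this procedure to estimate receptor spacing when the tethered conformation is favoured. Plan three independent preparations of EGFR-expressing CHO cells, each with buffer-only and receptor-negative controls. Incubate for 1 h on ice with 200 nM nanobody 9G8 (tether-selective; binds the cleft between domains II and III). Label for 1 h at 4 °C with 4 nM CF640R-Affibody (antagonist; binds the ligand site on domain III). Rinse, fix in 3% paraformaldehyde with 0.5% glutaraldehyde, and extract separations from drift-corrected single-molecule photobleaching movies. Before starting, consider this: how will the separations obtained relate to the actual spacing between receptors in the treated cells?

The separations should be good estimates of the lateral spacing between labelled receptors in the treated cells, measured at domain III and accurate to within several nanometres.

Each Affibody marks one receptor at a defined site without activating it. It is small, so its dye lies within roughly 2 to 3 nm of that site. Cold incubation limits internalization, glutaraldehyde-containing fixative immobilizes the complexes, and drift correction removes stage movement from the position shifts measured as each dye bleaches.

Because both reagents contact domain III, it is reasonable to ask whether the fiftyfold excess of 9G8 could exclude the probe. That would require overlapping footprints or a conformation that the Affibody cannot bind. However, 9G8 occupies the cleft between domains II and III, while the Affibody uses the ligand-binding face, which stays accessible in the tethered receptor. Unlike EGF, it does not need domains I and III to close around it for tight binding. Both should therefore bind together. Even a modest general fall in labelling would mainly reduce the number of usable pairs, leaving the distances between sites unchanged.

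Use the receptor-negative cells to establish background, check that peaks recur in all three preparations, and compare them with the buffer-only distribution. Read short separations as adjacent receptors and longer recurring ones as more distant members of a complex, since at 4 nM not every receptor carries a probe.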